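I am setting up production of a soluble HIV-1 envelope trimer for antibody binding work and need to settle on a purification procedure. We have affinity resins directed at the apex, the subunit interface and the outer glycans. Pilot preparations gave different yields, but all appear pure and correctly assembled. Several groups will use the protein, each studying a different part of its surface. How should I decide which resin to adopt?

Most people would start by picking a resin that gives good micrographs and checking the epitopes near its binding site. That overlooks how a column works on a glycoprotein. By favoring certain whole molecules, it also selects the glycans they carry elsewhere, so equally native-looking products can differ in binding from apex to base.

First, look for warnings of strong selection: low yield, low stoichiometry for the column antibody, or shallow or plateauing curves in existing neutralization data. Complete neutralization is no guarantee, since an antibody can neutralize well yet miss much of the soluble trimer.

Second, make the comparison on which everything else depends. Distribute a single harvest over your candidate resins and a less selective reference, such as 2G12. Give each eluate the same size-exclusion treatment.

Third, load equal amounts on an SPR chip and probe all major clusters, including the apex, V3-glycan, CD4 site, interface, fusion peptide and gp41. Avoid scaling the data to a supposedly unaffected antibody. PGT145 purification may lower CD4-site and V3-glycan binding relative to PGT151 or 2G12, although support for that direction is limited to one genotype.

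Fourth, judge how much antibody binds separately from how fast it leaves, because levels can differ despite uniformly slow dissociation. From Fab titrations, obtain stoichiometry as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

Fifth, compare any shifts with glycan mass spectrometry resolved by site. Overall composition can point the opposite way from the sites that matter. Agreement supports a glycan explanation without proving it.

Finally, select the resin that preserves the epitopes your users need. With such varied users, consider the less selective resin or pooled preparations. Tell them how the protein was purified, that binding need not predict neutralization, and that any immunization advantage from pooling is untested.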